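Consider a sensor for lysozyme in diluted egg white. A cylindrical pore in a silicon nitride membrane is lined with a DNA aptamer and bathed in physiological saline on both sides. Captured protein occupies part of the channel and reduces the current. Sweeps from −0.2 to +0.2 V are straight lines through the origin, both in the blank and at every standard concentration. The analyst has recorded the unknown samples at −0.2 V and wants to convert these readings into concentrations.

Polarity deserves special care when a conical, rectifying pore senses a small molecule through a change in aptamer layer thickness. Changes in charge density and ion permeability then tend to cancel on the high-current branch and add on the low-current branch, making the latter the better readout.

Here the sweeps are straight lines. The pore does not rectify, so it has no high or low branch, and the signal comes from protein obstructing the channel. Either polarity gives the same fractional change. The readings at −0.2 V can be used as they stand.

For each standard, calculate the fractional blockage B = 1 − |I|/|I0|, where I0 is the blank current at −0.2 V. Plot B against concentration and fit a smooth, monotonic calibration curve. Calculate B for each unknown, interpolate its concentration, and multiply by the dilution factor. Dilute and remeasure any sample that lies on the plateau.

The ordinary controls apply. Repeat the blank to detect drift, test a scrambled coating for nonspecific adsorption, and check recovery from a spiked sample.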